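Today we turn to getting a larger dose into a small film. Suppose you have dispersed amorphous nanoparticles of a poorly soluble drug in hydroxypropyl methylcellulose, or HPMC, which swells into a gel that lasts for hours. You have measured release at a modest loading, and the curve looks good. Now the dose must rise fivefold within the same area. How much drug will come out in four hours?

Square-root scaling tells you to divide the released fraction by the square root of five. A cautious person divides by five, keeping released mass constant. Both answers can be severalfold too high, because the mass itself can fall. The likely reason is that particles dissolve faster than drug leaves the gel. Supersaturation builds, and drug precipitates inside, despite HPMC's reputation for inhibiting crystallization.

So begin by testing release at the target loading, beside a low-loading control. Polymers that look alike with little drug can differ tenfold with more.

Next, time complete disintegration in simulated saliva. Around nine hours is worrying and around six is more promising, although there is no established cutoff.

Design your assay for only a few percent release. Expected concentration is measured payload per area, times area, times fraction released, divided by medium volume. Include low standards, and barely dilute the first samples.

If release collapses, make the change that matters most, and use a matrix that disintegrates sooner. Hydroxypropyl starch can release most of the payload steadily over four hours, while pregelatinized starch may level off earlier. Swapping glycerol for propylene glycol is unlikely to rescue you. Neither is a little alginate or polyvinyl alcohol likely to, since their benefit can vanish at high loading and they can reduce entrapment.

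Plot whole curves as both percentage and mass per area. If you see an early plateau or a lower mass, assay the spent film and examine it by X-ray diffraction. Compare total dose per volume with measured solubility to exclude a saturated medium. Then recheck content uniformity and storage crystallinity in the replacement film.

Finally, remember that the evidence is narrow and the precipitation is inferred. Test intermediate loadings to find your own limit, and do not assume this behaviour for soluble drugs, crystalline particles or fast-dissolving films.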